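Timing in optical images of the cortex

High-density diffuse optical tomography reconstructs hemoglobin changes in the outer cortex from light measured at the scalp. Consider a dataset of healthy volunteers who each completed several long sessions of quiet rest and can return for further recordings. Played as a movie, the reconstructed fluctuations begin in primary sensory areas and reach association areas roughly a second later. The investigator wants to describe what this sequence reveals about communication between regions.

The movie suggests that something travels, but a simultaneous trigger looks the same if some regions respond more slowly. Local hemodynamic timing varies by seconds, whereas arterial arrival differs by about half a second and visual neural latencies by under a tenth. The sequence therefore most likely reflects regional response timing. Laboratories disagree, and the direct evidence comes from limited MRI work, so test this in the optical data.

1. Filter the resting signals to 0.01–0.1 Hz and resample to about 0.2 seconds. With the imaged gray matter mean as reference, assign each voxel the shift τ, within ±6 seconds, that maximizes corr[voxel(t+τ), reference(t)].
2. Retain peak correlations above about 0.3, checking this cutoff against an autocorrelation-adjusted null for the recording length. Chance peaks create false paths.
3. Supply a synchronous trigger, which is the most telling step. Present a wide-field reversing checkerboard for 6 seconds on and 24 seconds off, and map lags against the activated region's mean.
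4. Extract local networks from the resting data by spatial and then temporal independent component analysis. Map lags against each network's own time course. Small networks may span too little lag to help.
5. Center the maps and correlate each with the global lag map over shared voxels. Test the Fisher values, z = atanh(r), across volunteers. Aligning network offsets to the global map can inflate a composite's agreement.

Agreement shows that the pattern can arise without a traveling trigger. Before inferring communication, correct for regional hemodynamic timing, for example by subtracting global-map lag differences from the observed ones. Global signal regression is insufficient, even with voxelwise shifts, because network signals carry similar delays.

The correction is approximate, since the global signal may have neural sources. Lag alone also cannot separate arrival from response delay, and transport still matters in draining veins and arterial disease.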